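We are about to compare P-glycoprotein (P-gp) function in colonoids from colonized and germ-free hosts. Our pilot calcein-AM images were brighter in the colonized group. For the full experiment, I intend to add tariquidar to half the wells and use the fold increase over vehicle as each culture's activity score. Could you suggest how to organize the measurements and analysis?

Calcein brightness records a race between hydrolysis (h), pumping (p) and passive escape (d). In a simple model, signal follows h/(h + p + d), making your score 1 + p/(h + d). Faster hydrolysis raises brightness and lowers the score, just as weaker pumping would. It drops out of the score only when h is far below d.

Colonization can markedly induce carboxylesterases together with P-gp, so your brighter group might pump harder. With apical-in colonoids also retaining exported substrate, the pilot establishes neither an increase nor a decrease.

This model is not validated in colonoids, so check your cultures' esterase and P-gp expression and initial lysate hydrolysis per unit protein.

Build the main experiment around activation-independent rhodamine 123. Using insert monolayers with confirmed polarity and barriers, measure flux both ways, with and without tariquidar. Calculate permeability as linear rate/(area × initial donor concentration), take the basolateral-to-apical over apical-to-basolateral ratio, and compare its inhibitor-sensitive portion with animals as replicates. If colonoids must stay intact, compare inhibitor-sensitive lumen-to-epithelium rhodamine accumulation.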